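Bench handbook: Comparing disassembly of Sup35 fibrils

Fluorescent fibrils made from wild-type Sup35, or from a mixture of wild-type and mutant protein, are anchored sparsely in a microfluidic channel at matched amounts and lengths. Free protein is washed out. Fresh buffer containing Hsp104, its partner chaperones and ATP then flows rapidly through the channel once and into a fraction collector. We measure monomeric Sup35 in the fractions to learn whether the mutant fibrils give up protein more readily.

In translation-blocked cells, aggregates recapture monomer, so a flat soluble signal can hide release. Here, rapid single-pass flow removes monomer before it can rebind, so read the signal directly.

1. Subtract a fibril-free blank to remove background.
2. Multiply each fraction's monomer concentration by its volume and sum the amounts, because collected monomer represents release.
3. Divide by the starting fibril protein to correct for loading.
4. Compare mutant and wild type over equal times in replicate channels. More monomer means more release, and no signal means no detectable release. There is no baseline decline to account for.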